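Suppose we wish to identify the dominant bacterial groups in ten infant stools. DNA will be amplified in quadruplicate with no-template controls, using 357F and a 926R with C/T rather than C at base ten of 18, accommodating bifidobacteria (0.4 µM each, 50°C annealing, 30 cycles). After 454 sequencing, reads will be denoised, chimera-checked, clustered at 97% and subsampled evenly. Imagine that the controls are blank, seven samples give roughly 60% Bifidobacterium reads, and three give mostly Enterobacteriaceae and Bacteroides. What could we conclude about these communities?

The blank controls argue against reagent contamination, and stool contains enough bacterial DNA to swamp trace contaminants anyway. Denoising and chimera removal limit spurious groups, while even subsampling makes the samples comparable.

Could the three samples low in Bifidobacterium simply reflect a failure to amplify it? A primer mismatch can under-represent this genus, but the C/T position in 926R accommodates it, and the same protocol gave about 60% bifidobacterial reads in seven other stools. Amplification bias is therefore a poor explanation for the contrast. Read percentages are still only approximate cell proportions, since taxa differ in lysis efficiency and 16S copy number, but those biases apply across all ten samples and are unlikely to create two such different profiles.

We can conclude that these stools show two broad community patterns. Seven are dominated by Bifidobacterium, at roughly 60% of reads, and three are dominated by Enterobacteriaceae and Bacteroides.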